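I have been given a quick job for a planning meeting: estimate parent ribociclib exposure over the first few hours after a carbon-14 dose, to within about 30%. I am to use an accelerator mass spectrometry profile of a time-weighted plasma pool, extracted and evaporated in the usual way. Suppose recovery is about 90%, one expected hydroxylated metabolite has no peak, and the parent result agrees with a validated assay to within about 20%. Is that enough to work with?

That absent peak would matter if I were listing circulating metabolites, since ribociclib's unstable hydroxylated metabolite can be missing from a radioprofile yet show up in fresh plasma. But I only need parent, and an independent validated assay supports that figure within my tolerance, wherever the metabolite went.

I will multiply the pool's total radioactivity concentration, in drug equivalents, by the parent's fraction of the profile, allowing for recovery as usual. Multiplying by the pooling interval gives the area under the curve. I'll take that to the meeting as approximate early exposure, with no extra experiments.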